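A protein fragment can stick to nickel resin even after losing its purification tag. According to my reading on yeast secretion, it can also carry enough sugar to run high on a gel, so that a badly shortened chain passes for the complete one.

I also read that infected cells can produce two almost equally sized pieces of gasdermin D, a cell-death protein. Only one matches the pore-forming piece, but different antibodies detect both. In each case, a reassuring check leaves the band's identity open.

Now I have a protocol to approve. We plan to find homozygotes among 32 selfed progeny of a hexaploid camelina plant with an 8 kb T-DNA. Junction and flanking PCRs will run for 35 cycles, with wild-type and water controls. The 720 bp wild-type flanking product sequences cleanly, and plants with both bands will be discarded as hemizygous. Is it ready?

Our clean read is the reassuring check, like resin binding or antibody agreement. It shows what wins when the true target is available. With both copies interrupted, a homeolog could give 720 bp instead, and neither control would reveal it. We might discard every homozygote.

Running the gel longer can separate the gasdermin pieces, but won't help with equal lengths, so I'm amending the protocol. We'll keep the two-band plants until the assay has identified homozygotes, and sequence their own flanking products for comparison with each subgenome. Homeolog reads will mean probable homozygotes, and new primers with 3' ends on distinguishing bases. A confirmed homozygote will become our negative control. If the reads are on target and twelve or more carriers include no homozygote, I'll suspect the insertion and move to another event.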